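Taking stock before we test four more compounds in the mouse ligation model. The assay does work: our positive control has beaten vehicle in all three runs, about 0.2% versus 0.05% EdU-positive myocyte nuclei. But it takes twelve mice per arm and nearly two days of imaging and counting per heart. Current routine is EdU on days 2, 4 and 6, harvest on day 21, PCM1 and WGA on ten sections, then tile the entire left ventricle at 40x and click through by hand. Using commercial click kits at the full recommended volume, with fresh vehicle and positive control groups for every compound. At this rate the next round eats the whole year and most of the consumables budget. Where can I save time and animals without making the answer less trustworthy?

Your biggest saving may be labeling later. After permanent ligation, myocyte DNA synthesis can peak around days 12 to 15, with first-week dosing catching roughly a tenth as much near the scar. More positives would mean fewer sections for the same precision, and possibly fewer mice.

That timing may differ in your strain, and compounds may act earlier, so pilot it first. Compare your schedule with daily EdU on days 12 to 15, using about four vehicle and four positive control mice per schedule and keeping the day 21 harvest. Switch if counts rise and the groups still separate clearly.

Either way, share controls and automate counting. I'd keep twelve mice per compound until your data justify fewer, since new compounds may fall well short of a fourfold effect.

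1. Run all four against one vehicle group. Twelve per compound, twenty vehicle and six positive controls makes 74 mice instead of 144. Randomize every surgical batch across arms, include batch in the analysis and use Dunnett-adjusted comparisons. Controls must remain concurrent.
2. Scan at 20x, detect nuclei with QuPath or StarDist, and let software count the PCM1 denominator. Review only candidate double positives at 40x, blinded. Set detection generously and validate against six or so hand-counted hearts, checking especially for missed positives.
3. Resample your old data before dropping sections. At 0.05%, 20,000 nuclei yield only ten positives, so counting noise matters. Compare five sections with ten, and simulate power for the smallest effect you'd pursue using a negative binomial model of counts per mouse, offset by log total nuclei.
4. Cut click volume to about 30 to 50 µL per section with a hydrophobic barrier or coverslip. Homemade mix is cheaper still: try 2 mM copper sulfate, 2 to 8 µM fluorescent azide and 100 mM fresh sodium ascorbate, added last, in Tris buffer. Compare it with the kit on adjacent sections.
5. Exclude failed ligations by early echo before randomization, using a preset threshold, so you don't dose and count uninformative hearts.

Continuous EdU by minipump could cover both windows and yield more events per section, but needs its own pilot.

Start with the archived images this week, as that costs no animals. If automation disappoints, count every EdU-positive myocyte by hand but estimate the denominator from systematically sampled fields.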